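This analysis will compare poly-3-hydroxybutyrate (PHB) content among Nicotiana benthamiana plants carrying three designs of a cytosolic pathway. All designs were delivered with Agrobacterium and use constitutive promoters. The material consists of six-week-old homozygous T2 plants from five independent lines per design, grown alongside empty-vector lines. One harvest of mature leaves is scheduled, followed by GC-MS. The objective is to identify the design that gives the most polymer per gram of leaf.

Sampling will proceed as a single harvest. Timing needs special care when a cytosolic PHB pathway is expressed transiently, because polymer may still be undetectable at the expression peak 3–5 days after infiltration. Such experiments warrant re-infiltration on day 5 and harvest on day 13. These T2 plants have inherited the pathway under constitutive promoters, so their leaves have had weeks to accumulate polymer. Neither infiltration nor an added waiting period is needed.

1. We will sample leaves of matching position from several plants per line, record any stunting or yellowing, and weigh and freeze about 100 mg per plant.
2. Ground tissue will be washed once in methanol and twice in ethanol, each time for one hour at 55°C.
3. The residue will be heated for four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid, with methyl 3-hydroxyvalerate as the internal standard.
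4. After adding 4 mL of 0.9 M sodium chloride, we will silylate a portion of the lower phase.
5. We will monitor m/z 189 for the PHB derivative and m/z 203 for the internal standard. Their ratio will be calibrated against pure PHB processed in the same way, and the amount will be divided by sample mass.
6. Before ranking, we will confirm that the reference design exceeds both the empty-vector lines and the quantification limit. Values below that limit will be reported as such.
7. Designs will be compared using the independent line as the unit of replication, since insertion site can affect expression. We will report each line's mean, the differences between designs and their confidence intervals.

A line with no detectable PHB will be recorded as a non-producer at this age under these growth conditions.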